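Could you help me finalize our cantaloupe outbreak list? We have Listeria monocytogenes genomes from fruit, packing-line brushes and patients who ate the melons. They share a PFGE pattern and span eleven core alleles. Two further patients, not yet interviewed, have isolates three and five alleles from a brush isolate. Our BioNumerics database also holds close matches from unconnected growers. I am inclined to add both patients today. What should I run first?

Find out which clade they occupy. An unrelated strain can be three alleles away even though true members differ by eleven, so a cutoff or UPGMA could wrongly admit it.

1. Use summary calls, which merge assembly-based and assembly-free results, and include the unconnected growers.
2. Run neighbor joining, which accommodates unequal rates, rooting on a same-sequence-type isolate with a different pattern.
3. Provisionally list each patient only if their isolate lies inside the clade of source isolates and linked cases. Check that the other growers lie outside.
4. Confirm by whole-genome MLST or SNPs, however convincing the distances look, and complete the interviews.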